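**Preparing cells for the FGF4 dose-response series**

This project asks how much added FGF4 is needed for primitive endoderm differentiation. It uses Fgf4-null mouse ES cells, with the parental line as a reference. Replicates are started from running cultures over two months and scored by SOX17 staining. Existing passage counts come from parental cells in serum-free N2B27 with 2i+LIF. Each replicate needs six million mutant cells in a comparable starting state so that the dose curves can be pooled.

1. Grow mutant stocks on fibronectin in 2i+LIF containing 10% fetal bovine serum from day one. Without serum, long-term proliferation can fall severely despite MEK already being inhibited, so late replicates could start from scarce, slow-growing cells.

2. Leave PD0325901 at 1 µM, CHIR99021 at 3 µM and LIF at 10 ng/ml during maintenance, because serum is only a supplement to this recipe.

3. Take serum away at least one day before starting each replicate, always using the same interval. Its signals could otherwise blur the response to FGF4. Consider matching the parental reference's serum history.

4. Calculate F as mutant cells recovered per cell plated, since parental rates may still overestimate yield. Split no further than 1:F, and seed at least six million/F^k cells k passages ahead.

5. Do not assume FGF4 can replace serum in stocks. It rescues differentiation without inhibitors, but growth rescue in 2i is unproven.

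6. Review cumulative doublings before pooling curves. The slowdown is known only from one laboratory's practice, so its onset must be checked locally.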